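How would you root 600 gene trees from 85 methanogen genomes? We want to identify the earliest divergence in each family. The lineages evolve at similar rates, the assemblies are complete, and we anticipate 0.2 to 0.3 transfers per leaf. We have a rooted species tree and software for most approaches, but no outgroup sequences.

People usually fear that fast lineages will distort the root, but your similar rates make that a minor concern.

More important is that your data demand many uses of a very permissive kind of event. If hypotheses are ranked by their bill for events, such permissiveness probably lets poor ones compete with the best, particularly at a low price.

Reconciliation ranks roots in just this way, with transfer as the permissive event. At 0.2 transfers per leaf it tends to miss by a node or two, and heavier transfer pushes it toward shallow branches, so a later divergence could be reported as the earliest.

Use minimal ancestor deviation on all 600 trees. It copes well with both transfer and imperfect topologies, and clocklike data suit it. Next, count transfers by reconciling the rooted trees. Should some families come out at roughly 0.05 per leaf or less, reroot those by parsimony, charging 1 for a loss, 2 for a duplication and 5 for a transfer. Resist making transfers cheaper because they are common: 5 places roots better than the usual 3 even then, although not well enough to displace your branch-length roots.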